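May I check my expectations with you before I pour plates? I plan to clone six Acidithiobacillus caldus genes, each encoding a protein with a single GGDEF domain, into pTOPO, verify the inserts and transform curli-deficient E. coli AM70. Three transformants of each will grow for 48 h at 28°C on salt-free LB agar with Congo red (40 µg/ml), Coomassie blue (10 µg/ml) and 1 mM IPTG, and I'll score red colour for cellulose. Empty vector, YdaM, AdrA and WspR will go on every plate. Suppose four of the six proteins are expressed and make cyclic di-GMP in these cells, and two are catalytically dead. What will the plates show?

I start with what makes a colony red. Congo red binds both curli and cellulose, so removing curli leaves colour mainly dependent on cellulose. Cyclic di-GMP activates cellulose synthase directly, and salt-free medium at 28°C for two days suits that response.

I then wonder whether a foreign cyclase could make the messenger yet fail to reach the synthase. Some native cyclases do act locally, through particular partners. But that specificity matters most at natural expression levels. Here the enzymes are induced from a high-copy plasmid, and their small, diffusible product should raise the concentration throughout the cell. A false negative would require an enzyme so weak that the host's phosphodiesterases kept pace with it. That could happen for an individual protein, but I would expect differences in shade more readily than complete failure. WspR, itself foreign to E. coli, checks that a native partnership is unnecessary.

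I also consider whether the host can make enough cellulose, since K-12 derivatives are poor producers. Strong cyclase expression can still give dye binding in such backgrounds, and AdrA and WspR test this on every plate. I would rely on those two more than on YdaM, whose usual effect runs largely through CsgD and curli and may look weaker here.

So I expect the four active constructs to give pink to red colonies, possibly dry or wrinkled, with the three transformants of each looking alike. The two dead proteins should stay pale and smooth like the empty vector, while AdrA and WspR should be red. I would pour the plates as planned and score against the empty vector on the same plate. I would not use shade to rank catalytic rates, and with real unknowns I would read a pale colony as no activity detected under these conditions.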